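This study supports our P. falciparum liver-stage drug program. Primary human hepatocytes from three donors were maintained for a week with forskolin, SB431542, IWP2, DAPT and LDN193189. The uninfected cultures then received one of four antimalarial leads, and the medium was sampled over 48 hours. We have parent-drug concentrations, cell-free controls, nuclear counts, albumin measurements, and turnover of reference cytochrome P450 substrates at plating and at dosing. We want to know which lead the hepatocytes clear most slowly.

The analysis will accept the maintenance medium as used. This cocktail becomes a problem when it is chosen for preserving hepatocytes and then expected to support schizonts, whose number and size do not follow host differentiation. These wells contain no parasites. The endpoint is a function of differentiated hepatocytes, which is what the cocktail is meant to preserve, so no additive screen is needed.

We will first confirm metabolic competence from the reference substrates, and use albumin and nuclear counts to flag toxicity or cell loss. Cell-free wells will identify drug loss unrelated to metabolism.

For each lead and donor, we will regress the natural logarithm of parent concentration on time over the linear range. The negative of the slope is the depletion constant, k. Half-life equals 0.693/k, and apparent intrinsic clearance equals k multiplied by incubation volume and divided by cell number.

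Leads will be ranked within each donor, and we will report how well the donors agree. Any lead whose depletion cannot be distinguished from its cell-free control will be reported as below the measurable clearance limit.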